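Near the midline of a Pitx3-eGFP mouse's midbrain sit green neurons with little or no dopamine machinery. Because the reporter is used to collect dopamine neurons, they end up in the same tube. Sorting adult tissue even enriches them, probably because classical dopamine neurons are fragile, and the pooled RNA overstates other transmitters.

A reporter's reputation can thus be narrower than its expression, and pooling destroys the evidence of the difference. Consider a worked case.

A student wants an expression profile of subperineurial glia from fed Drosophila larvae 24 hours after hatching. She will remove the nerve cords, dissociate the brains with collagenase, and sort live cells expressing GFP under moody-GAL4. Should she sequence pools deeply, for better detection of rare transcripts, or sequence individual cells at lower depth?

Admission to her sample rests on one label, so anything else that carries it will be profiled under the wrong name. The counterparts of the midline neurons are ensheathing glia and astrocytes, together called neuropil glia. At this stage moody-GAL4 labels almost half of them, along with most subperineurial glia. A pool could therefore credit the brain's surface barrier with astrocyte genes. Whether sorting worsens the mixture, as it does in the mouse, is unknown.

She should sequence individual cells, after establishing what the driver labels in intact tissue. This means crossing it to UAS-histone-RFP at the same age, diet and temperature, and staining whole hemispheres for Repo. She should classify all 95–100 or so glia by position and morphology, and calculate the subperineurial share of labelled nuclei. She can then compare her sequenced clusters with that share, and build the profile only from those independently identified as subperineurial.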